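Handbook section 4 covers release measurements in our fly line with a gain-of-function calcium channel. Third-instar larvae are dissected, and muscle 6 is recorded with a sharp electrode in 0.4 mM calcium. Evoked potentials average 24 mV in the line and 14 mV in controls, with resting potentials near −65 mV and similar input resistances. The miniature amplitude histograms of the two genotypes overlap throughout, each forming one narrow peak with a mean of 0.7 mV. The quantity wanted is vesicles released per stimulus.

Use the mean miniature amplitude as quantal size and take the ordinary ratio. Overactive calcium channels can inflate minis, probably because several vesicles fuse together, and tetrodotoxin may not remove the excess. Quantal size must then come from the first evoked peak in calcium low enough that most stimuli fail. Here the minis match controls in both size and distribution, so there is no inflation to correct.

1. Average the minis in each muscle to obtain q. Pairing measurements within a muscle allows for differences in input resistance.
2. Average that muscle's evoked responses to obtain V, because release varies between stimuli.
3. Calculate D as reversal potential minus resting potential, since this sets the available driving force. A reversal near 0 mV gives about 65 mV.
4. Calculate m = V/[q(1 − V/D)], which approximately corrects for large responses summing less than linearly. The stated means give about 54 vesicles for the line and 25 for controls.
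5. Summarize by larva, because muscles from one animal are not independent replicates.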